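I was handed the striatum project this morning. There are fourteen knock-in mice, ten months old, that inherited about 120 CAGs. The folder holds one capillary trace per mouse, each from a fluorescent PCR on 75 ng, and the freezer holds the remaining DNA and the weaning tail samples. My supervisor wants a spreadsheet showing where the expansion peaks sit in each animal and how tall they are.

A spreadsheet filled in today would list chance bumps as populations, with a precision that another PCR might not support. I have about 10,000 genomes per tube, yet local peaks can still wander and change height at that input. Perhaps only a handful of long molecules get started. That explanation is unproven and the evidence is sparse, so I need my own error estimate.

I'll amplify three mice eight times each, and reinject one product to see how much scatter is merely electrophoresis. Then all fourteen get at least four fresh, separately run PCRs. If the positional standard deviation were 1.5 repeats and I wanted a standard error of 0.5, I would need (1.5/0.5)² = 9 apiece.

The tails give me starting length and width. I'll fit Gaussians to about 98% of each area-normalized envelope and match them within a window well under their spacing. Every row will carry mean position, height and area, their standard deviations, and a detection count. Erratic peaks get flagged. If most are erratic, I'll deliver averaged profiles and expanded fractions.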